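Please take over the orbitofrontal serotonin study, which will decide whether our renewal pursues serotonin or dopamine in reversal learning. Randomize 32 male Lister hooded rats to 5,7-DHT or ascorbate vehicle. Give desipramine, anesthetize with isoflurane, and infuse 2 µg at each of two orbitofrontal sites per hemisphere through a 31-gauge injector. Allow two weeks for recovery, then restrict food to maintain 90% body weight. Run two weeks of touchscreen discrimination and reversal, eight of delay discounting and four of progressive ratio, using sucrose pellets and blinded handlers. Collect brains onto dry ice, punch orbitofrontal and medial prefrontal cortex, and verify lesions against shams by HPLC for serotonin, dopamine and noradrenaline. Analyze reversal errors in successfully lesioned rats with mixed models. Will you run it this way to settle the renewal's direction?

The quantity we care about is orbitofrontal serotonin while the rats are reversing, so let's start at the injector. The toxin can oxidize before reaching a terminal, but ascorbate limits that. It can enter noradrenergic fibers, but desipramine blocks that route. It could also damage dopamine fibers or spread medially, although the doses are small and local, and measuring all three amines in both regions is a suitable check. Freezing on dry ice should preserve whatever serotonin is present at death.

Now we add up the calendar. Reversal ends four weeks after surgery, but delay discounting and progressive ratio push collection to week sixteen. A cortical infusion destroys local axons while largely sparing their cell bodies in the raphe, and serotonin axons are unusually capable of growing back over months. Our punch could therefore contain serotonin in fibers that were absent during reversal. Any early dopamine damage might have faded too, which matters when we are choosing between those transmitters.

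That late measurement then decides who enters the analysis. A rat that was well depleted at week four could be discarded as a failed lesion, leaving a small group selected for severe damage or poor regrowth. Shams cannot correct this, because they tell us nothing about how far each lesion has recovered. We might even see a real reversal deficit alongside nearly normal serotonin and wrongly steer the renewal toward dopamine. A separate group killed early would establish average depletion, but could not classify the individual rats whose errors we analyze.

I would run it with one change: collect the brains immediately after reversal, at about week four, leaving discounting and progressive ratio for a separate study. I am fairly confident that twelve extra weeks create a serious risk of misclassifying lesions, though I cannot say how complete recovery would be at this dose. The renewal turns on reversal, so that is when we should measure the lesion.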